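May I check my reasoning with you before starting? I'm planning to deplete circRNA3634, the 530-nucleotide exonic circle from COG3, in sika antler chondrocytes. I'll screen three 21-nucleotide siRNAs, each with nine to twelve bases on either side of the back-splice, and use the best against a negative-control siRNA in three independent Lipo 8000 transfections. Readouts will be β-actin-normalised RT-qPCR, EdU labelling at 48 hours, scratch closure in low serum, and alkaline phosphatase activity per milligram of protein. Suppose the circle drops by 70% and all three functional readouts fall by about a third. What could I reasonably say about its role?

Knockdown by siRNA was developed on linear messenger RNAs, and it relies on a target that is cytoplasmic, accessible and distinctive in sequence. An exonic circle should largely qualify: such circles are usually cytoplasmic, Argonaute cleaves internally without needing a free end, and deer cells have the usual mammalian machinery. The difference is that only the junction is unique.

That raises the possibility of silencing linear COG3, whose role in Golgi trafficking could affect all three readouts. However, your designs give it only nine to twelve contiguous matching bases at either site, generally too few for efficient cleavage. Substantial loss is unlikely unless the neighbouring linear exon happens to extend the match. Check the sika sequence, and measure COG3 with primers outside the circularised exons alongside your divergent circle primers.

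The other concern is a seed-mediated off-target effect that makes the cells generally less fit, which a negative-control siRNA would not share. It would have to reduce EdU labelling, closure and enzyme activity per milligram by a third. That is possible for an individual siRNA, although nothing here particularly points to it, and simple cell loss would not explain a lower labelled fraction or specific activity. Your second-best siRNA offers a cheap check, since even a small shift changes the seed. Reduced proliferation could also slow scratch closure, but low serum should keep that contribution modest over a short assay.

You could reasonably say that depleting circRNA3634 by 70% reduced proliferation, migration and alkaline phosphatase activity, supporting a positive role for the circle in these processes in cultured antler chondrocytes. Describe alkaline phosphatase as one marker of maturation. Unchanged linear COG3 and agreement from a second siRNA or rescue would make the attribution firm, while its mechanism and importance for antler growth would remain open.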